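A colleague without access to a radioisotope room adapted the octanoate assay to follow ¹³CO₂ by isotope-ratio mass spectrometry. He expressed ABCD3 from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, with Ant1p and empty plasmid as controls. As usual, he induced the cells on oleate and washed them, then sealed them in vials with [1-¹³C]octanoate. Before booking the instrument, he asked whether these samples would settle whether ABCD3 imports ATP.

**Review**

A negative from these vials would settle nothing. Oleoyl-CoA formed during induction appears to compete with ATP for ABCD3, whichever isotope is measured afterwards. Washing does not remove the effect, and Ant1p will work regardless.

He should prepare all three strains again using 2% ethanol medium free of oleate and Tween 80, which preserves enough oxidation capacity, and then compare ABCD3 with empty plasmid. Because the evidence for competition is indirect, he should also run ethanol cultures supplemented with oleate and look for a smaller difference.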